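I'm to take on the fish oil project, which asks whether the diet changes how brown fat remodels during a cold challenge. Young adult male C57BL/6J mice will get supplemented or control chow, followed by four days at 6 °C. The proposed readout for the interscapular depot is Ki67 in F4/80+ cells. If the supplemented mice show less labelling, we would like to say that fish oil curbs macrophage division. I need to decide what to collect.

I need more than F4/80 to support that sentence. After this cold exposure, new macrophages accumulate, yet dendritic cells carry most of the immune proliferation transcripts. Cold can raise Ki67 in the F4/80+ gate without that showing macrophage division, so a dietary effect on the gate wouldn't show it either.

Why would the gate's labelling rise, then? Probably because of monocyte-derived dendritic cells, which expand, cycle and express the F4/80 gene Adgre1, although their having enough surface protein to be included isn't established. It could instead be macrophages or precursors that sequencing overlooks or groups with dendritic cells. My decision doesn't depend on which is right, because both possibilities require me to identify the cycling cells.

I'll collect cells from both diets for single-cell RNA sequencing. I'll distinguish dendritic cells (Cd209a, or high Irf8 plus Naaa) from macrophages (Folr2 plus Mrc1, or Trem2 plus Gpnmb), overlay Adgre1, Birc5 and Mki67, and compare diets within each cell type. The pooled flow values will be headed "F4/80+ myeloid cells", and I'll attribute any dietary effect on division to the population that actually shows it.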